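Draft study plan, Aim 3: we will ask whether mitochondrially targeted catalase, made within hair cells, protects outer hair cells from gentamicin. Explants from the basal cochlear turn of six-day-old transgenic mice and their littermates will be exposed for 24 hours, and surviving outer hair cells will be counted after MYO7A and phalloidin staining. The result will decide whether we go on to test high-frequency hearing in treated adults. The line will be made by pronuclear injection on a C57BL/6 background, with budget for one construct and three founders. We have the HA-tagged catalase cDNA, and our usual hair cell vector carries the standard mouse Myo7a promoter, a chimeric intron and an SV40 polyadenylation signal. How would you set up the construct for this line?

The cells that decide this aim are outer hair cells from the basal turn, first at six days and later in adults. The natural move is to put the catalase into your usual vector, since MYO7A is present in every hair cell. But imagine that the finished line showed no protection. The most troubling explanation would be that the cells you counted made hardly any catalase.

That is a real possibility. MYO7A staining reports the whole native gene, which has alternative start sites and distant regulatory elements. The standard promoter fragment captures only part of that control, and I would expect it to favour inner hair cells and apical outer hair cells, weakening towards the base. Three founders can help you escape a bad insertion site, but they would all share a bias in the promoter. You could then abandon the adult work because of a false negative.

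The other worries are smaller. The intron and polyadenylation signal are ordinary, serviceable parts. Catalase normally goes to peroxisomes, but its targeting can be changed. The early high-frequency hearing loss of C57BL/6 mice is manageable with young adults and littermate controls.

What should replace the promoter? Prestin is still coming on at six days, so its regulatory elements are a gamble for explants. Atoh1 elements fade as hair cells mature, and a ubiquitous promoter would lose the claim that protection arises within hair cells. The Myo15 promoter better fits your need for both ages.

I would therefore build the construct with the mouse Myo15 promoter, your chimeric intron, catalase and the SV40 signal. The catalase should carry an amino-terminal mitochondrial leader and a carboxy-terminal HA tag, with its peroxisomal signal removed. Before any gentamicin experiment, stain offspring of each founder for HA and a mitochondrial marker, choosing the line with even mitochondrial expression in basal outer hair cells at six days and in young adults. I am fairly confident that changing the promoter is right, and moderately confident that three founders will yield a suitable line.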